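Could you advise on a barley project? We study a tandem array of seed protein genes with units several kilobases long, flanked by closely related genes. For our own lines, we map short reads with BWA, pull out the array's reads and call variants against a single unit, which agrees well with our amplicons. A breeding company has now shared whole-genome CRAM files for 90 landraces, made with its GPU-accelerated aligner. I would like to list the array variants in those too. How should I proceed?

Short reads from nearly identical genes often fit several places, so the first genome alignment determines which ones you extract. Aligning them to a single unit afterward cannot retrieve reads sent to the flanking genes, and reads wrongly drawn from those genes will look like variants. Your amplicon agreement therefore applies to your whole pipeline, including its first mapping.

Ask for the raw reads. Failing that, decode each complete CRAM with the company's reference, group by read name, and export paired FASTQ. Remap everything to the whole barley genome using your validated BWA version, options and reference. Keep the company's alignments only if several landraces processed both ways yield matching calls, whatever the aligner's claims of equivalence.

Next, extract at strict array boundaries, retain multimappers, realign to your unit and call. Align the reference copies with one another and flag differing positions as possible artifacts.

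Experience with this problem comes from human LPA and is limited, so measure accuracy with amplicons from some landraces. You will not learn which copy holds each variant.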